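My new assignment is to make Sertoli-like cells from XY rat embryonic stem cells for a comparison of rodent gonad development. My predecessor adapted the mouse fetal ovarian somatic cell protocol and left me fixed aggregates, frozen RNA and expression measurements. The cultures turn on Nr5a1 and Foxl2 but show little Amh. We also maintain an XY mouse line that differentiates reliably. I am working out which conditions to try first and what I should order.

Before blaming the species, I should remember that male mouse cells also become ovarian-like under these conditions. In mouse, the remedy is to block WNT once gonadal induction is under way, so IWR1 goes at the top of my order.

My starting condition will be a day 4 switch to IWR1 at 20 μM, with BMP4 held at 20 ng/mL and FGF9 at 2 ng/mL, in medium with 10% KnockOut Serum Replacement. The initial CHIR99021 has to stay because it drives Nr5a1 expression.

Do I need a BMP antagonist too? Embryonic biology suggests one, yet mouse cells become functional Sertoli-like cells with BMP4 still present. I will skip that purchase. I will also skip the extra FGF9, which cannot stand in for WNT blockade.

None of this is established for rat, so I will run our mouse line alongside, each species with and without inhibitor. Any titration must include 20 μM. I will sample on day 8, adding later rat samples in case the timing differs. Rising Amh and falling Foxl2 would be encouraging, though markers alone would not prove function.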